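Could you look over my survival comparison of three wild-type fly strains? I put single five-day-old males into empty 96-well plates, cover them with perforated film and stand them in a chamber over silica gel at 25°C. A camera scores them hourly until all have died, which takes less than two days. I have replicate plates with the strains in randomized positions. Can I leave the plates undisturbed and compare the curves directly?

Flies kept for weeks over moist food in sealed wells can die early, apparently from condensed droplets, and strains vary in their vulnerability. That is why such assays need new plates every 2–3 days. Your wells contain no food and sit in dried air for under two days, so that moisture cannot build up. Go ahead without transfers. Plot Kaplan–Meier curves and compare strains with a log-rank test stratified by plate. Report any difference as a difference in survival under desiccation.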